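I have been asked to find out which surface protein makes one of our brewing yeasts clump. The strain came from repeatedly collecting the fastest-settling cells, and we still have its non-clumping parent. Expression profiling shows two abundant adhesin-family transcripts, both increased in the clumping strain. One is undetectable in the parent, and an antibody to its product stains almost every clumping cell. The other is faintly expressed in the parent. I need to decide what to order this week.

Test both proteins for function side by side, including the one the parent faintly expresses. I will order both binding domains, measure their attachment to yeast cells, and compare antibodies against each for dispersal of clumps, with irrelevant protein and antibody controls. My reason is that collecting sticky cells enriches everything those cells display. A passenger could therefore be unique to this strain and coat nearly every cell, while the parent has too little of the real adhesin to clump. I will name a protein only when staining, binding and dispersal agree.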